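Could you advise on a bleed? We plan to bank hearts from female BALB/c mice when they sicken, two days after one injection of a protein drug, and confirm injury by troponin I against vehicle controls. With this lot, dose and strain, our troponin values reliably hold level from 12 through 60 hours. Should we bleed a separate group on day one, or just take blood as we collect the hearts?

A lone late reading is worth questioning, because time can wipe out an early difference. Immunologists meet this when a weak T cell receptor catches up with a strong one overnight, as their activation marker reaches its ceiling.

In mice, troponin can rise during apparent health and be normal by illness, probably because release dwindles, leaving damage that routine histology may miss. Results vary between labs, so anyone without kinetic data should check about 24 and 48 hours.

To mislead you, though, the marker has to fall before you collect it. Yours stays level well past the planned harvest, under the very conditions you will use. A day-one group would spend animals to give the same answer. Take blood when you collect the hearts, and bleed the controls identically.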